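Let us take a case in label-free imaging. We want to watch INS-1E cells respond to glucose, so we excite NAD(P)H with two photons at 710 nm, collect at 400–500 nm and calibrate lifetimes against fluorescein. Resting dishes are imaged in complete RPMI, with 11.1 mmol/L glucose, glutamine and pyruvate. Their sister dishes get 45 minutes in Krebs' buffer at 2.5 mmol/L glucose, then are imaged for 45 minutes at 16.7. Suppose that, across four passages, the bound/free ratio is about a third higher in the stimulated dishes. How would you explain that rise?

I start with what glucose does in a beta cell. Glucokinase lets flux follow supply, and with little lactate dehydrogenase, most of the pyruvate enters mitochondria. NADH rises there, where much of it is enzyme-bound, and NADPH rises too. Both favour the long-lifetime component, so the direction fits a glucose response.

What gives me pause is that the dishes also differ in medium. Could moving to Krebs' buffer produce the rise by itself? It would have to increase the bound share substantially, yet withdrawing pyruvate tends to make the cytosol more reduced, adding free NADH, and withdrawing glutamine removes a mitochondrial fuel. I would expect those changes to leave the ratio flat or lower it. Starvation can raise the bound fraction by draining free NADH, but these cells are imaged in abundant glucose. The swap could therefore alter the size of the effect, but it is a less likely source of the whole rise.

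I also wonder about fluorescence from RPMI, which a fluorescein calibration would not remove. A ratio moving from 1.0 to 1.33, for illustration, shifts the bound share by seven percentage points, so background would have to contribute a sizeable part of the signal. Two-photon excitation is confined to the focus, and this emission window rejects most flavin light, so that is unlikely in pixels within cells.

I would explain the rise mainly as glucose-driven mitochondrial metabolism increasing bound NAD(P)H as the cells step from 2.5 to 16.7 mmol/L. I would report the third as the difference from maintenance culture, since 11.1 mmol/L is already partly stimulatory. To put a number on the glucose step alone, I would image the same dishes at the end of their low-glucose incubation, and I would expect a clear rise from there too.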